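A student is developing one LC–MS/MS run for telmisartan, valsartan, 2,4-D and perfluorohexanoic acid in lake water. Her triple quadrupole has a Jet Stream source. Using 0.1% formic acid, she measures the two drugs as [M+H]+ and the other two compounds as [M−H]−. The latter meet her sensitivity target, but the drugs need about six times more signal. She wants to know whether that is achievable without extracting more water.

Additive effects depend on compound class, and sartans can be far more sensitive to the choice than other acids.

**Question 1. Which change could supply the missing signal?**

She should replace formic acid with 1 mM ammonium fluoride. Acid seems the natural way to favor protonation, yet fluoride can increase most sartans' [M+H]+ response about tenfold on this source, which would cover her shortfall.

**Question 2. Could she judge the change from 2,4-D alone?**

No. Despite fluoride's reputation in negative mode, phenoxy herbicides and perfluorinated acids tend to shift by just tens of percent. She must measure the sartans themselves and let them determine the shared mobile phase.

**Question 3. How should she verify the benefit?**

The estimate has a thin evidence base, so she should make replicate 2 µL injections at 5–10 ng/mL with each additive, avoiding saturation, flushing between conditions and allowing for retention shifts. Each gain equals mean fluoride area divided by mean formic acid area. Finally, she should confirm that the weaker transition reaches a signal-to-noise ratio of 10 at a lower concentration.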